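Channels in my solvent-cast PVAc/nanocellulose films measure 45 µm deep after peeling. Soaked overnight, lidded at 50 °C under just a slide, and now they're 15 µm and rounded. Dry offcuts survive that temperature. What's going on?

As-cast films copy the mold well but hold that shape poorly through soaking and bonding. Water plasticises PVAc and disrupts the nanocellulose network, so at 50 °C surface tension and a slide's weight can round off the channels, while dry offcuts keep their reinforcement.

Heat-press the film before peeling, which helps it keep its shape, possibly by densifying it. Dry to constant weight under vacuum, since leftover solvent also softens it. Then press film and mold together between PTFE sheets at 90 °C for an hour, and cool before demolding. Press the lid on its slab too, soak both, and bond at 50 °C for 15 minutes. Expect slightly shallower starting channels. Use the lowest pressure that works for your formulation, judging by bonded cross-sections.

If depth still drops, measure three patterned offcuts after soaking only, soaking plus unloaded heating, and dry heating under the slide. Measure wet ones optically, because a stylus will dig in. If soaking alone loses depth, try longer drying or more nanocellulose. If only the wet, heated piece slumps, try bonding dry. Start at 50 °C for two to five minutes under light pressure, with spacers beside the stack, and go up in 5 °C steps if the seal is weak. Cool before unloading.

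If dry layers won't seal, dampen just the lid briefly, or use thin transfer adhesive. For devices that will run wet, check the depth again after a few days at working temperature. For implants, keep channels about 50 µm wide, since wider roofs can collapse even after pressing.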